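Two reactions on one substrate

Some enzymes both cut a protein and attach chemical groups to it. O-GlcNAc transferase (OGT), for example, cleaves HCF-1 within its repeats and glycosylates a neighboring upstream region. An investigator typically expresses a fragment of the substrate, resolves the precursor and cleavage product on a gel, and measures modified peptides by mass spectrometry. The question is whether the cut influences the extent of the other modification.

Answering this requires an uncleavable substrate, and the way cleavage is blocked can determine the answer. Substituting the residue at the cut leaves the enzyme's docking contacts intact. In HCF-1, even a conservative replacement of the cleavage-site glutamate tightens OGT binding and depresses upstream glycosylation. The likely explanation is that OGT becomes trapped, yet the result looks as though cleavage promotes glycosylation. Preventing docking stops the cut without creating such a trap.

First, design a docking mutant as the principal control. For an HCF-1 repeat, convert threonines 17, 19, 21 and 22 to alanines and leave glutamate 10 alone. Design a whole-site deletion for confirmation. A cleavage-site substitution serves only as a comparison for trapping.

Second, examine peptide coverage before synthesis. Regions rich in serine and threonine may need added lysines for trypsin digestion. Place these in every construct and show that they disturb neither reaction.

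Third, verify that cleavage is abolished and compare enzyme binding with cofactor present. OGT requires UDP-GlcNAc here, since the tighter binding is masked without it or with UDP. In an unfamiliar system, establish that the modified region binds the enzyme by itself. The design cannot separate two reactions that depend on one docking site.

Fourth, analyze the mutants, wild-type precursor and wild-type product individually by LC-MS/MS. For a common peptide, the fraction of each form equals its signal divided by the total signal of all modified and unmodified forms.

Finally, compare distributions. Similarity among precursor, product, docking mutant and deletion argues against an important role for cleavage. A reduction unique to cleavage-site substitutions marks an artifact. A change common to the docking mutant and deletion may arise from loss of either cleavage or recruitment.

Support for trapping rests on limited work with fragments and on binding in vitro. Judge effect sizes against your own replicates, and test the explanation afresh for full-length proteins or other enzymes.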